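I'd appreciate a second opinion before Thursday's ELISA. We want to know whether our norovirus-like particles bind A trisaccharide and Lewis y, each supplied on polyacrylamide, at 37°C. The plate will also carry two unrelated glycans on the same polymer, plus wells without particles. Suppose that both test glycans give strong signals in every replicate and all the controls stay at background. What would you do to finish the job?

A blank glycan well can conceal a ligand, since norovirus-like particles can miss a sugar on polyacrylamide that they bind on albumin. Second carriers and cold retests exist to recover such misses.

In the outcome you describe, both candidates are positive, so there is no miss to recover, whatever causes the carrier difference. The unrelated glycans exclude binding to the polymer alone, and the particle-free wells exclude antibody background. Run Thursday's plate as designed, and on that result report that your particles bind both polyacrylamide conjugates at 37°C.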